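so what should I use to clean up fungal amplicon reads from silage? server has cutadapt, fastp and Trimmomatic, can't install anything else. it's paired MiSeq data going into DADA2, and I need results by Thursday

Use cutadapt, then Trimmomatic, and let DADA2 do the quality filtering. Cutadapt handles degenerate primers and the read-through you get with short ITS amplicons, so you won't need fastp.

Give cutadapt the forward primer with -g and the reverse with -G. Pass the reverse complement of the reverse primer to -a, and that of the forward primer to -A. Add -n 2 so both ends can be trimmed, plus --discard-untrimmed and --minimum-length 50. Most pairs should survive. If almost none do, check the primer sequences and whether the facility already removed them, in which case drop --discard-untrimmed.

Next, run Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20, keeping pairs where both mates survive. ITS2 quality can collapse mid-read in particular fungi, which can then vanish at filtering or merging unless those tails are cut.

In filterAndTrim, start with maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Assuming this is ITS, leave truncLen off, because it discards naturally short sequences. If poor reverse reads cost you too much, relax maxEE to c(2,5).

Run three or four samples all the way through today, checking read counts at each step, and make sure you have the UNITE reference downloaded. Watch merging in particular, since silage yeasts such as Saccharomyces and Kazachstania can have ITS amplicons too long to overlap well, especially after trimming. If some samples lose a lot there, trim more gently or run everything with trimmed forward reads only, which should still give you usable genus results by Thursday.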